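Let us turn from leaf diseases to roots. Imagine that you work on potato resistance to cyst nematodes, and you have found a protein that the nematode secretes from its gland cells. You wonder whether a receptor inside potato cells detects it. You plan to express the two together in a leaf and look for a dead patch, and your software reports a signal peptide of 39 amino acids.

Where would you cut? Please do not bet on one position. Thirty-nine is unusually long, and a handful of residues can separate strong necrosis from nothing at all. Would you leave it whole? That works for some effectors and fails for others. Get the full coding sequence, then compare the whole protein with versions missing 20, 26, 32 and 39 residues, giving each a start codon. Keep the vector constant, and look for death that requires the receptor. This advice comes from limited fungal evidence, so let that comparison show you what your nematode protein needs.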